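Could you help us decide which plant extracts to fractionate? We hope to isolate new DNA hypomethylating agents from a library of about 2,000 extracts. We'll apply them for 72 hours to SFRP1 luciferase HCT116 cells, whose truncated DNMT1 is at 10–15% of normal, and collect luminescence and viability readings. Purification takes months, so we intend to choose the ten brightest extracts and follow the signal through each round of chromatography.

Let methylation decide which extracts get those months. Following light alone could lead you to an HDAC inhibitor, because class I HDAC, EZH2 and EED inhibitors each activate this reporter without demethylating it. Their signals can match or exceed those from low doses of a DNMT1 inhibitor.

1. Before screening, expose your line and parental HCT116 to vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, and measure expression at 72 hours. If tazemetostat or mocetinostat induces it, carry forward more than ten extracts, as some may fail the methylation test.
2. If you can, screen in parallel with a UCHL1 reporter in HCT116 cells retaining about 20% of their UHRF1. It is more selective for demethylating agents, although histone-directed compounds do contribute when a DNMT1 or UHRF1 inhibitor is also present, as could happen in an extract.
3. Bisulfite-sequence the promoter from cells given each shortlisted extract or vehicle.
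4. Fractionate the extracts that lower methylation, and repeat the sequencing with each purified compound before calling it hypomethylating.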